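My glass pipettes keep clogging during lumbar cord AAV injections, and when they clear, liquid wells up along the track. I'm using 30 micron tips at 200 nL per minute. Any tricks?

Most likely the tip is plugging with dura or tissue on entry, then releasing the built-up pressure as a bolus that runs up the track.

1. Nick the dura with a 30 gauge needle and clear away any blood, so the tip enters without dimpling the cord.
2. Bevel the tips, and go to about 40 to 50 microns if they still block.
3. Slow to 50 to 100 nL per minute, with about 300 to 500 nL per site.
4. Advance about 50 to 100 microns past your target and pull back to make a pocket. Wait five minutes after injecting, then withdraw slowly.
5. Spin the virus briefly, load from the top, and purge air from an oil-filled system, since bubbles store pressure.
6. Clamp the vertebral column so breathing doesn't widen the track.

To find the cause, eject a tiny droplet before and after each penetration. Blockage before entry means debris or dried virus, so keep the tip in saline between sites. Blockage only afterward means tissue.

Watch the meniscus while injecting. If it stalls, stop, withdraw and change the pipette, and never force it clear inside the cord. A little Fast Green makes leaks visible, and if reflux persists despite steady flow, split the volume across more sites.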